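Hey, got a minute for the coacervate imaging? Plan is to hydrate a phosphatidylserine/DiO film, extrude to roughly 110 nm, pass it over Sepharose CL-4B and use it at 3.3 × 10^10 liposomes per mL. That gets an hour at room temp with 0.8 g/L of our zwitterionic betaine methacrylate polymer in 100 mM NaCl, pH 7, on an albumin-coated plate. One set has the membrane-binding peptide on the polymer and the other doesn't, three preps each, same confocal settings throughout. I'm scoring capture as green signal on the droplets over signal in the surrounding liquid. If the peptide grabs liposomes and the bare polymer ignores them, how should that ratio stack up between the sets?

I'm asking myself what differs between the sets besides the ability to bind membranes. The peptide could change droplet size or number, and identical confocal settings wouldn't cancel that, because small droplets pick up more blur from the surrounding liquid. But blur mostly pulls the ratio towards one. For droplets several microns across, imaged through their middles at a similar height, it would soften the contrast without reversing it.

Then I wonder whether green means the same thing in a droplet as in the liquid. DiO could be brighter in the dense phase, or transfer into it without a liposome. Its two long tails keep it firmly in the bilayer, though, the column should reduce unincorporated dye, and a hydrated zwitterionic polymer is a poor competing solvent. Faking capture would take substantial transfer or a severalfold brightness change in only the peptide set, and I don't see either as likely within an hour.

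The denominator won't match between sets either, since capture depletes the surrounding liquid. That raises the ratio for the right reason, although it means the ratio isn't the fraction captured. Detector background won't cancel as the liquid gets dark, so I'd subtract a liposome-free blank from both readings.

So I expect a clearly higher ratio with the peptide, well above one, while the bare polymer should sit at or below one. Below is likelier, since a dense polymer phase tends to exclude 110 nm particles it doesn't bind, leaving dark droplets against green liquid. Captured liposomes may collect as a bright rim, so I'd include the droplet edge in the scored region for both sets and run it as planned.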